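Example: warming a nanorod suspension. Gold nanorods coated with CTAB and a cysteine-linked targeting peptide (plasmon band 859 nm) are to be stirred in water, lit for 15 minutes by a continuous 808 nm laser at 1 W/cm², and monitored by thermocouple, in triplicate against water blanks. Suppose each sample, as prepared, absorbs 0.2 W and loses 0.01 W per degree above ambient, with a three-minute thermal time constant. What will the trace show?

The temperature follows from a balance between absorbed power and heat loss. With 0.2 W absorbed and 0.01 W lost per degree, the two match at 20 °C above ambient. The three-minute time constant implies a heat capacity of 1.8 J per degree, equivalent to about 0.43 mL of water, which is reasonable for a small sample.

This calculation assumes that absorption stays constant. If the rods rounded off or aggregated, their plasmon band would move and the trace could peak and then sag. Rapid reshaping, however, generally needs temperatures well above those reached here, or intense pulses that heat the gold faster than it can cool. At a continuous 1 W/cm², each rod absorbs roughly tens of picowatts and stays within about a thousandth of a degree of the surrounding water. The rods therefore experience only the bulk temperature, around 40–45 °C. Fifteen minutes at that temperature is unlikely to reshape them or destabilise a coated suspension in salt-free water. A 10% loss of absorption would be needed to lower the plateau by 2 °C, and little change is expected.

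The offset between the 808 nm laser and the 859 nm band is already included in the stated absorbed power. Direct illumination of the thermocouple could add a small offset, but keeping the junction outside the beam avoids this, and the water blanks would reveal it.

The trace should therefore show a smooth rise to a plateau, following ΔT = 20 × (1 − exp(−t/3)) °C, with t in minutes. It starts at about 6.7 °C per minute and reaches 12.6 °C above ambient at three minutes, 17.3 °C at six, 19.0 °C at nine and 19.9 °C at fifteen. From a 22 °C room, it ends near 42 °C without fading, while the blanks warm only slightly.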